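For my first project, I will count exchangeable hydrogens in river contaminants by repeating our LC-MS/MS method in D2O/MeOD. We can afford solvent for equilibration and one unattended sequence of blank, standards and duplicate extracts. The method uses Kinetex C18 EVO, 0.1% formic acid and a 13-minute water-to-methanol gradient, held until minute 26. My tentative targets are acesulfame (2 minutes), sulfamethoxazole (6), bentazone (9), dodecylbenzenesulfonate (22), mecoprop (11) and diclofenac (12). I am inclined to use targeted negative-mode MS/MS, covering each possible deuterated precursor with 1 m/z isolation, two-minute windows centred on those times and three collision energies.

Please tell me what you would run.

The weak point I see is the two-minute windows. Scheduling works because retention repeats in the same mobile phase, but your times come from ordinary solvents. Deuteration changes acid dissociation and solvent interactions slightly, and you have no spare sequence in which to correct a miss.

For the five compounds eluting by 12 minutes, I would expect small shifts, particularly where the rising methanol content pushes them off the column. Dodecylbenzenesulfonate is different. At 22 minutes it emerges about nine minutes into the hold, where no gradient compresses a change in retention. Such late elution also suggests an ionic interaction with the EVO surface, which could be sensitive to the altered acidity. I cannot predict the direction or size of the shift, but a change of ten percent could put it outside your window, and its isomers may already spread the peak. You would then record nothing, even for the standard.

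Ordinary formic acid worries me much less, because at 0.1% it contributes very little exchangeable hydrogen. Back-exchange in the source is possible, but your standards will show it, and you are covering each deuterated precursor. They will also help you recognize carbon-13 contributions. Remember that ionization removes one exchangeable site, so I would expect shifts of two for sulfamethoxazole, one for diclofenac and none for the others, with one added to obtain the count for the neutral acid. Abandoning scheduling altogether would probably sacrifice too many points per peak with three collision energies.

I would run your sequence with the five early windows unchanged, but acquire the dodecylbenzenesulfonate precursors continuously from 13 minutes to the end, when nothing else competes for scan time. I would also extend the hold to about 35 minutes, budgeting the solvent beforehand, so that a delayed peak has time to emerge within its own injection.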